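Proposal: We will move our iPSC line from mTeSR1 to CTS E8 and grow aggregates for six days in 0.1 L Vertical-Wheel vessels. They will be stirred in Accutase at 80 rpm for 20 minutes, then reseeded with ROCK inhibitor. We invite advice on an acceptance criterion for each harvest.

Review: Any test of the finished suspension examines only what withstood processing, so fragile material goes unrecorded. Flushing brain vessels before sectioning, for instance, probably removes loose early clots and makes clotting seem to start late. Here, cells destroyed during stirring would never be scored as dead, and a poor harvest could pass.

After a medium change, stirred dissociation can lose 30–70% of cells while viability exceeds 80%. Please make recovery the criterion. Before settling, withdraw 3 mL of mixed culture, pellet it, and digest it unstirred in 1 mL Accutase for 20 minutes at 37°C. Divide the harvested total by the vessel total this sample predicts, and set the limit from replicate mTeSR1 harvests. With enzyme time matched, a shortfall would suggest medium-dependent shear sensitivity rather than overdigestion.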